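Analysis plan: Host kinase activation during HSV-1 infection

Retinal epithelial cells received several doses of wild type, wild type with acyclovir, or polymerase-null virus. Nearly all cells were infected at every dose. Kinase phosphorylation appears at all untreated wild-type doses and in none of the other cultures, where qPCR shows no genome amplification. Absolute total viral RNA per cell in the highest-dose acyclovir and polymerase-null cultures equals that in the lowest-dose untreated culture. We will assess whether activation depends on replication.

The standard analysis contrasts replicating with polymerase-blocked infections and reads a lost response as dependence. Its weakness is that blocked infections usually contain far less viral RNA, so a response to expression level can masquerade as a response to replication. Where that gap exists, one needs an abundantly transcribing, nonreplicating virus, such as an ICP4 mutant, and spike-in-normalized RNA comparisons.

Our cultures include a comparison without that gap. Both blocked arms reach an absolute viral RNA level at which wild type activates the kinase. Too little total viral RNA therefore cannot explain their failure, and we will use the standard analysis.

We will divide phosphorylated by total kinase signal, then contrast the lowest untreated dose with the highest dose of each blocked arm. Independent infections will be the replicates, and differences will be reported with confidence intervals.

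A clear loss in both contrasts will be reported as support for dependence on replication or an event downstream of it. This design does not separate DNA synthesis itself from the late gene expression it enables.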